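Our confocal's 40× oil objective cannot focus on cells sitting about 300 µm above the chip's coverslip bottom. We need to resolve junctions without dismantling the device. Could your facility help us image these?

This should be possible with the chip intact, using an objective with a longer working distance. Most 40× oil lenses reach only about 130 to 240 µm beyond the coverslip, so please don't focus further, as you could crack the chip or damage the lens. We would need to confirm which objectives are available before booking, but these are the options I'd try, in order:

1. A long-working-distance 40× water immersion lens, around NA 1.1 with 600 µm of reach, is the best fit. It resolves junctions well and avoids much of the aberration that oil produces deep in aqueous samples. Check the specification, since many standard 40× water lenses stop short of 300 µm.
2. A coverslip-corrected 20× or 25× water lens near NA 1.0, or a 30× silicone lens, gives a wider field with little loss of detail, provided it has enough reach.
3. A dry 20× lens at NA 0.75 to 0.8 usually reaches at least 550 µm. Your confocal may already have one, and with scan zoom it is often enough to show junction continuity and gaps, so try it before moving microscopes.

Please send us the chip's dimensions, coverslip thickness and fluorophores, and tell us whether the cells are live or fixed. We also need to know what lies beneath them, since PDMS, gel or a porous membrane can blur the image even when the lens reaches. If a membrane is the obstacle, imaging from the other side may work if the roof is thin and clear.

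For a trial session, bring a brightly stained chip with its channels filled and ports sealed, plus a spare if possible. We would start with a pinhole of one Airy unit, pixels of 100 to 150 nm and z steps around 0.5 µm, adjusting the correction collar at the cell layer. Bring your holder too, because a rim that obstructs the objective can waste the extra reach.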